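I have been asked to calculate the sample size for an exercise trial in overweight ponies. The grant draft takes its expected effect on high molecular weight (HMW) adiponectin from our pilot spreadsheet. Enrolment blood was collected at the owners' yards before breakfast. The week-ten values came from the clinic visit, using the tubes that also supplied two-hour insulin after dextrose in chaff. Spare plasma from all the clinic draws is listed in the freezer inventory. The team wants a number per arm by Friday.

The enrolment values are resting values, but the final ones follow a glucose meal. That meal can lift HMW adiponectin by about a fifth to a half in two hours, with little movement in total adiponectin. If I count that rise as an exercise effect, I will design too small a trial. Required numbers scale with the inverse square of the effect, so assuming double the true effect gives about a quarter of the ponies needed.

I need a comparison of resting samples before I calculate anything.

1. I will check every tube's collection time against the feeding records.
2. I will find the week-ten plasma drawn before the dextrose and confirm that hay and concentrates had been withheld for at least three hours, under conditions matching enrolment. Then I will have it assayed.
3. For each pony, I will subtract that pre-meal result from the same day's two-hour result. I will run a Wilcoxon signed-rank test on those differences and compare their size with the effect in the grant.
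4. I will recalculate change as resting week ten minus resting enrolment. The standard deviation of those changes, together with the smallest worthwhile benefit, will go into the power calculation.
5. I will specify the same feed withdrawal at every trial visit, with HMW adiponectin, insulin and glucose drawn just before the meal, and insulin and glucose repeated at two hours.

Dividing the final values by a constant would be quicker, but some animals do not rise at all and others rise substantially. Adjusting for their insulin responses is unlikely to help either.

If the spare plasma is unusable, I can resample at rest any ponies still on the programme. Failing that, I will tell the team that the pilot cannot separate exercise from sampling effects and cannot justify their assumed benefit.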